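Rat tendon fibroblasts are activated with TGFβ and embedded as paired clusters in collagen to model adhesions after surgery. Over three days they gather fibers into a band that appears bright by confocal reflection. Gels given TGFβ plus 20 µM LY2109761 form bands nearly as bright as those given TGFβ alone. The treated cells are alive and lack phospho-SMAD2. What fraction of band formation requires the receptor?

Start with what contributes to brightness. Vehicle gels give a baseline C. TGFβ adds R, so T = C + R. An inhibitor removes a fraction f of R, but may add remodeling of its own, S, giving D = C + (1 − f)R + S. Apparent inhibition is therefore:

(T − D)/(T − C) = f − S/R.

If S approaches R, complete blockade looks like none. In human dermal fibroblasts, LY2109761 suppresses remodeling near 2 µM but drives it through MEK–ERK at 20 µM. SMAD stays off and cells survive at both doses, so neither check detects S.

To expose S, run 0.25, 0.74, 2.2, 6.7 and 20 µM both with and without TGFβ, matching DMSO at 0.2% or less. Drug-only brightness above C reveals stimulation. Do not simply subtract it, since the effects may not really add. Instead, estimate f at the lowest dose that silences SMAD and suppresses banding without raising drug-only brightness, phospho-ERK or cell death. The window in rat tendon cells is unestablished, so let this series locate it.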